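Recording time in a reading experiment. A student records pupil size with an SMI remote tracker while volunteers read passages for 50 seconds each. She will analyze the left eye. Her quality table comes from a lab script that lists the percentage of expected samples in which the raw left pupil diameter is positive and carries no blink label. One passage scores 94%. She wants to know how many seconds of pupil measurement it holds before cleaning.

Multiplication gives the answer: 0.94 × 50 = 47 measured seconds.

This calculation misleads when the percentage is SMI's own tracking ratio. That figure leaves blink time unpenalized, and because the detector apparently has no duration limit, lengthy signal losses can be credited as tracked. A rating of 98% may then accompany a trace that is more than a third empty, so the analyzed eye's coverage and blink lengths need direct inspection.

The student's script, however, already counts valid samples in the correct eye. Every gap lowers her percentage, whatever its label, and she can report 47 seconds.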